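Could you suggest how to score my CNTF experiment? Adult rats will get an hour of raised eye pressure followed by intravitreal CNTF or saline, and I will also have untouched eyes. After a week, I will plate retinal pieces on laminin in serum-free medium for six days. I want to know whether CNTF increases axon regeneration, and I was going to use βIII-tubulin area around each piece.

Count axons, because area will include glia. Explants from ischemic, injected eyes send out extra glia, and dozens express βIII-tubulin, against a handful from untouched eyes. That could inflate apparent regeneration by an unknown amount.

On day six, stain for βIII-tubulin, GFAP and nuclei. Blind to treatment, count tubulin-positive, GFAP-negative fibers passing 200 µm from the edge, all around each explant. Trace fibers that run along glia, since erasing GFAP-positive pixels would erase real axons too. Report glial outgrowth and double-positive cells separately, and judge CNTF against saline on the axon counts.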